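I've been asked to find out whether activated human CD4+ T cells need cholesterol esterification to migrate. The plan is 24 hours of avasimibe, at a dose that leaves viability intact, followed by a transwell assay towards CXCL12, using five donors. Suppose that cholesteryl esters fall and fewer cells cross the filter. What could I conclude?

Dying cells migrate badly, but this dose doesn't kill them, so I can put that aside. What bothers me more is that one compound is my only link between an enzyme and a behaviour. Showing that an inhibitor reaches its target says nothing about what else it reaches, and two consequences of one treatment needn't cause each other. My esters could fall through the esterifying enzyme, SOAT, while migration falls through another membrane lipid. I would then overstate SOAT's role, perhaps entirely.

There is a known candidate, though the evidence is thin and doesn't cover migration. In these cells avasimibe also suppresses glucosylceramide synthase (GCS). Plasma membrane ceramide rises, and hexosylceramide drops about as far as with the GCS inhibitor D-PDMP. As planned, I could report only that avasimibe reduces migration, naming reduced GCS activity as an alternative explanation.

To say more, I'll measure both sphingolipids beside esters and free cholesterol. I'll run vehicle, avasimibe, pactimibe and eliglustat in parallel. Pactimibe inhibits SOAT while sparing GCS, and needs a non-toxic dose that depletes esters as avasimibe does. Eliglustat inhibits GCS selectively, whereas a match with D-PDMP could reflect that drug's own side effects. If only eliglustat copies avasimibe, I'll favour GCS. If only pactimibe does, with sphingolipids steady, I'll favour SOAT. If both do, both pathways may contribute.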